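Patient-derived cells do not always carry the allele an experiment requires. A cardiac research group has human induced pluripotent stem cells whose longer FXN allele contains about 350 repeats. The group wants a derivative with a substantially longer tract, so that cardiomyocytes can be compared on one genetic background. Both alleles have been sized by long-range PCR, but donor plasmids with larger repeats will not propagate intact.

The leading candidate is a single double-strand break beside the existing repeat. In mouse embryonic stem cells, wild-type Cas9 leaves most FXN tracts alone and adds a hundred or more copies to a few percent. Nicking, although kinder to the flanks and effective at C9orf72, may produce no FXN gains. Support for this is limited, laboratories report differing outcomes, and human cells may behave differently, so begin with a pilot.

Select a guide cutting unique DNA about 15 bp from the tract. Deliver it as a ribonucleoprotein without donor, using wild-type Cas9 in one culture and D10A nickase in another, and leave a third untreated. Size clones by PCR against the parent, remembering that both alleles can be cut. Verify gains with long reads and inspect the flanks for indels.

Scale up whichever treatment yields expansions. If their frequency is p, screening ln(0.05)/ln(1−p) clones gives a 95% chance of finding one. That means about 100 clones at 3%, so a few dozen negatives cannot exclude a useful rate.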